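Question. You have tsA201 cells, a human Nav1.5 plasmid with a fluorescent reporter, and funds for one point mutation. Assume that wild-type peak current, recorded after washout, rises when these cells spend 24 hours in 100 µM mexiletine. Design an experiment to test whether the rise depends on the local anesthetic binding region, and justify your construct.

Model answer. The region was defined by rapid inhibition, whereas the response under study is a gradual gain. Residues ranked for one action need not keep their rank for another, since a protein's conformation determines which side chains a ligand can touch.

Choosing F1760A for its strong effect on acute block would give a false negative. That mutant still gains current, so the region would appear irrelevant.

I would make Y1767A, which loses the enhancement, probably because neutral mexiletine contacts this tyrosine during trafficking. I would split wild-type and mutant transfections between drug and vehicle for 24 hours, wash, and record in about 15 mM external sodium, holding near −140 mV with full availability confirmed. The treated-to-vehicle current density ratio should exceed one for wild type and lie near one for Y1767A. I would test the construct-by-treatment interaction with cells nested within transfections, taking a lost response as support for binding, short of proof.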